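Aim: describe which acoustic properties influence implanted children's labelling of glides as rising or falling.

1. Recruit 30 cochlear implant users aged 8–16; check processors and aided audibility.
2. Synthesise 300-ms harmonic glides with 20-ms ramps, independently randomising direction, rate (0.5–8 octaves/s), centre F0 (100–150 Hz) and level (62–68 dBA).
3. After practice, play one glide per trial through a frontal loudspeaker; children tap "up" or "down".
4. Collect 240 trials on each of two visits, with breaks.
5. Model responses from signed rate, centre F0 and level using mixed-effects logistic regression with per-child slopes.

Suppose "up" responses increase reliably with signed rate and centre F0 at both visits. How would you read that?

A tap on "up" records which label a child chose, and several cues could drive that choice. Implants convey F0 mainly through envelope periodicity and shifts in stimulation across electrodes. Either is a legitimate route for an acoustic influence, so you needn't separate them for your aim. Overall level is randomised and modelled, making it an unlikely explanation, and a simple preference for one button would shift the intercept without producing these slopes.

The harder question is whether a child who heard no movement could give the same result. With duration fixed at 300 ms, and glides centred on a log scale, final F0 in octaves equals centre F0 plus 0.15 seconds times signed rate. A glide centred on 125 Hz ends at roughly 290 Hz for the fastest rise and 55 Hz for the fastest fall. A child who simply says "up" whenever the ending sounds high would therefore show both positive effects, at both visits. So would a child who follows direction but is biased by overall pitch.

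Adding final F0 to the regression cannot separate these accounts, because it is determined by the existing predictors. Their relative weights can help, though. With centre F0 in octaves, listening only to the endpoint predicts a rate coefficient about 0.15 times the centre coefficient, or somewhat less if the child averages over the last portion. A clearly larger ratio would suggest some use of change within the glide.

I would read the result as showing that signed rate and centre F0 reproducibly influence labelling, with a real risk that both reflect a single cue, the pitch near the end. I am confident of that ambiguity because it follows from the stimulus arithmetic. My one precaution is to compare your model with a final-F0-plus-level model, allowing per-child slopes, before describing the effects as direction sensitivity plus a separate pitch bias.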